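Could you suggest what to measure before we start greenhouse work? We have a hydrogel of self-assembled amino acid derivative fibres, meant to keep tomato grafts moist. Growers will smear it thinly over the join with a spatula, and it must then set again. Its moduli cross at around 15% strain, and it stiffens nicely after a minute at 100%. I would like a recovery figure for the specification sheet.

Your sheet needs two figures, because smearing goes well beyond 100% strain. A gel can turn liquid-like with much of its network probably intact, and may heal far less once thoroughly broken. The essential addition is a test near 700%.

Sweep from 0.01% to 1000% at 1 Hz and pick a probe strain in the linear range. Load new gel and establish its resting G′. Work upward from 100% to 700% in seven equal levels, holding each for 3 minutes and probing for 30 afterwards. Express every recovered G′ as a percentage of that first resting value.

Then remove the influence of earlier steps by using untouched samples at 100%, 700% and any level giving roughly half recovery. Run three or four rounds of 10 minutes breaking and 50 recovering, allowing all runs longer if stiffening continues. Watch for expelled gel, and verify weak recovery on rough plates.

Quote both extremes with strains and durations, leading with the severe one. The evidence comes from only a few gels, so your hydrogel may fare better. These paired runs will tell you.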